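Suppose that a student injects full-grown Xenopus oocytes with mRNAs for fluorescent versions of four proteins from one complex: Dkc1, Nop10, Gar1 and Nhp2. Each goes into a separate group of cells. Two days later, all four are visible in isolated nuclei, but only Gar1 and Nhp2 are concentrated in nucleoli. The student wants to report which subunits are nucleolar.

A hasty report would wrongly exclude two nucleolar residents.

**Is this pattern surprising?**
No. Bench experience is that tagged Dkc1 and Nop10 enter these nuclei without detectably collecting in nucleoli. The cause is unsettled.

**Don't the two positives validate the assay?**
They validate it only for themselves. One subunit's accumulation does not predict another's, and an oocyte negative alone cannot exclude residence.

**What should the student do next?**
Inject embryos and image after gastrulation. Expect nucleolar Dkc1 there, and try embryos first for Nop10, whose behavior in them is not established.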